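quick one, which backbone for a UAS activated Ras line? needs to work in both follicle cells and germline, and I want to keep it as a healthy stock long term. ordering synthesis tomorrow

Use pUASz, integrated by phiC31 at a well-characterised site such as attP2. It works in both follicle cells and germline, whereas UASt is largely silenced in the female germline by piRNAs against its hsp70 sequences. UASp is a reasonable fallback, but it is weaker in somatic cells.

For tomorrow's order, use Ras85D G12V with a fly Kozak sequence and a stop codon. Put any tag at the N terminus, because the C-terminal CAAX motif must stay free for membrane targeting. Check the reading frame against your particular pUASz version, and consider ordering wild-type Ras alongside it as a control at the same site.

Activated Ras stocks are generally healthy without Gal4, so keep the line driver-free, balanced if necessary, with a backup at 18°C. I would only add an FRT-flanked stop cassette if you want clones or the injected animals die in unusual numbers.

Cross in traffic jam-Gal4 for follicle cells and nanos-Gal4-VP16 or a maternal tubulin driver for germline. If the somatic cross kills animals before adulthood, add tub-Gal80ts, raise them at 18°C and shift adults to 29°C. That trick won't work with Gal4-VP16 drivers, which lack the domain Gal80 binds.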